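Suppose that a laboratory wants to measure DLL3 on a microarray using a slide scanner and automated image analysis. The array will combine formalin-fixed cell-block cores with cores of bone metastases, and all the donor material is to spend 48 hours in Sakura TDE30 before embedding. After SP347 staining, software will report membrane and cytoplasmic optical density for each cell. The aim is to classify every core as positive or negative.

Software measures whatever stain is present, including any changes caused by processing. In cell blocks, 24–48 hours in TDE30, longer than its manufacturer recommends, weakens the granular cytoplasmic staining of positive cells. Negative cells can also acquire membranous staining, which an algorithm would count as expression. The weakening is well measured, whereas the false signal is an unquantified finding in the A549 line. Its cause might be extreme acidity, detection background or something peculiar to those cells after trypsinisation.

Where long decalcification is necessary, substitute Kristensen solution. Mix 8 N formic acid with an equal volume of 1 N sodium formate, giving pH 2.2. Then verify the process as follows.

1. Fix known negative and low-positive tissues for 24 hours in formalin. Avoid Cytolyt, which itself reduces DLL3 staining.
2. Divide each tissue, keeping one half out of acid and decalcifying the other for the longest time allowed.
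3. Place all four pieces in the array, and stain adjacent sections with SP347 and a negative reagent control.
4. Compare pattern and intensity, by eye and at fixed scanner settings. New signal in the negative tissue shows false positivity, and the same signal in the reagent control points to detection background. Reduced signal in the low-positive makes weak and negative calls untrustworthy.

If TDE30 fails but must be retained, try 1–2 hours and repeat the comparison.

Are these remedies certain to work? No. Kristensen solution causes no detectable loss in cell blocks over 24–48 hours, but that does not guarantee its performance in bone, and short TDE30 exposure has not been shown to be safe. Accept the automated calls when both controls are unchanged. Otherwise, hold membranous-only, weak and negative cores and obtain better-preserved material.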